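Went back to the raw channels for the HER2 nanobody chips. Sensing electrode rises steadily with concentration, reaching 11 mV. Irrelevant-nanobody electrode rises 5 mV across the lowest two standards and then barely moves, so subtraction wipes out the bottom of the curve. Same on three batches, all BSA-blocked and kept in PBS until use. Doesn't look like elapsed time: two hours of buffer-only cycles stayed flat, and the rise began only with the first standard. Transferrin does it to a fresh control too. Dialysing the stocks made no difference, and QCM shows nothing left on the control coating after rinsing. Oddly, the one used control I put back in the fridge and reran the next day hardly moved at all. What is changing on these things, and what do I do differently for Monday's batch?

Most likely the coating settles once, on first meeting protein after storage in PBS. BSA-blocked nanobody electrodes can shift in potential even when that protein rinses away, so buffer blanks and QCM both miss it. That fits the early plateau, the transferrin response and the quiet used control. The mechanism is uncertain: loose BSA may rearrange or exchange, or traces may adsorb at gaps in the block. One rerun isn't proof, though, as the extra day in the fridge could also have helped.

For Monday, I'd store both blocked electrodes overnight on Sunday at 4 °C in 10 nM lysozyme in 1× PBS, so they settle beforehand. Rinse with PBS, incubate in blank buffer for 15 minutes, then rinse and take the baseline as usual.

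To check, I'd run three conditioned chips against three untreated ones of the same age, which also separates protein exposure from ageing. The conditioned controls should stay flat with transferrin and across the HER2 range. Lysozyme is positively charged and may associate with acidic proteins like HER2, so confirm the specific response survives. If it falls to about 6 mV with the upper slope intact, both electrodes probably shared the artefact and the weak bottom end was real. If it stays near 11 mV, subtraction was removing real signal.

If lysozyme fails or interferes, I'd condition with transferrin, matching the mass concentration of the top HER2 standard. Allow about three normal incubation and rinse cycles, stop when successive readings agree within 0.5 mV, and only then take the baseline. The same transferrin concentration goes into every blank and standard.

Should the controls still move, I'd replace BSA with a short PEG thiol backfill on the next batch. Meanwhile, I wouldn't correct the old curves by a flat 5 mV or use them for a detection limit.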